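At a glance, late-arriving cells with macrophage markers in inflamed mouse skin must be macrophages. Many, though, can carry the neutrophil marker Ly6G and probably have another origin. Leave out that stain, and macrophages are credited with their work.

Worm researchers face something similar with the rab-3 promoter, used to restrict gene silencing to neurons. It can switch on in the ageing intestine, leaving the source of a lifespan effect uncertain. Both labels admit an unsuspected second population.

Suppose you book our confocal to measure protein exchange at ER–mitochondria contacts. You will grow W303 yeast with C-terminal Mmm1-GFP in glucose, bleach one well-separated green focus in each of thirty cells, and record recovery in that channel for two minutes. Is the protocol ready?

Here too, membership depends on the label alone, so the properties of any outsiders will be assigned to the intended group. Mmm1 clusters outside contacts are your Ly6G cells or intestine, although the resemblance is only logical. Their recovery curves would be reported as tether behaviour, and we cannot predict whether they would raise or lower the rate.

Please revise before booking. About 25% of cells with C-terminally tagged Mmm1 contain foci that lack an adjacent mitochondrion and detectable partner subunits, even when growth and mean counts look normal. Bring tagged Mdm12 or Mdm34 with a matrix marker. If Mmm1's own exchange is the question, confirm mitochondrial adjacency in individual slices before each bleach, ideally with a second subunit, and record how many foci you reject.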